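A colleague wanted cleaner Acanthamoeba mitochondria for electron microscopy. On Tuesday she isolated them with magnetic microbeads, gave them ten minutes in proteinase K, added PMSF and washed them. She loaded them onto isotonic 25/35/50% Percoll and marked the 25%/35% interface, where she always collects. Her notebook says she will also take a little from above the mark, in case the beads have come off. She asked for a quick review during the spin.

The digestion came before the gradient, so she should expect her main band down at 35%/50%. Proteinase K can make intact mitochondria band denser, probably by cutting loose light membranes from other organelles that act as floats. Shedding beads would not lift them, because untreated mitochondria reach the same interface with or without beads. She should draw about 2 mL from the lower interface through the tube wall and save the upper one separately. The shift may vary between preparations, so she should assay both for mitochondrial markers and include an undigested gradient next time.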